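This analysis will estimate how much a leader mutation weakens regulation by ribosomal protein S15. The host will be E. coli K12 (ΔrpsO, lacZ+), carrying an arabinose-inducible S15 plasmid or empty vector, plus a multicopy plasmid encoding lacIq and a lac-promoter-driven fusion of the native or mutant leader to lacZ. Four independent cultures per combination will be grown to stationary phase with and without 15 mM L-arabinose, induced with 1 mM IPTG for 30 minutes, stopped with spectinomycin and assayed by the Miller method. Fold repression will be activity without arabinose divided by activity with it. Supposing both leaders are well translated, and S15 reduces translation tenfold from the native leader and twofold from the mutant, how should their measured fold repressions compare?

I first need to account for all the β-galactosidase in the tube. The host is lacZ+, so IPTG will induce the chromosomal gene too, adding activity that S15 cannot repress through the leader. Could that hide the difference? If the host contributed as much as the unrepressed reporter, tenfold and twofold would shrink to about 1.8 and 1.3, which would be serious.

But I have one chromosomal locus against a multicopy fusion, both driven by lac promoters under the same repressor, and both leaders are well translated. With a few tens of plasmid copies, I would roughly estimate the host contribution at 2 to 10% of the unrepressed reporter. Taking 100 units from the plasmid and 5 from the host, the native leader gives 105/15, or sevenfold, while the mutant gives 105/55, or 1.9-fold. The background trims the larger ratio more, but leaves them well separated. Swamping would require a weakly expressed fusion, contrary to the premise.

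I also wonder about arabinose changing expression generally. It could affect metabolism, and supplying S15 to a ΔrpsO strain should improve ribosome assembly. The empty vector reveals the sugar's effect, though not the effect of restoring S15. Still, both leaders experience the same change, so it should scale their fold repressions similarly and largely cancel when I compare them.

I therefore expect the native leader to show clearly stronger repression, roughly six- to ninefold against just under twofold for the mutant, apart from any shared shift caused by arabinose. The true fivefold weakening would appear as roughly three- to fourfold or a little more, making it a somewhat conservative estimate. If the exact magnitude matters, I would measure the same strains carrying a lacIq plasmid without the fusion, with and without arabinose, and subtract those activities before taking ratios.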